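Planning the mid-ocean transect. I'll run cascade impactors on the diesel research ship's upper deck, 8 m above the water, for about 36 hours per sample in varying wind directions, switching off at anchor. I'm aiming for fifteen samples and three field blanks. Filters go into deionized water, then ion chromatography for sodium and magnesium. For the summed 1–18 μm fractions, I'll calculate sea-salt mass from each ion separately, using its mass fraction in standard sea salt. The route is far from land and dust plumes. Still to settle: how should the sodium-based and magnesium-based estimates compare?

Let's start with what the chromatograph sees, which is dissolved sodium and magnesium from any source. Sea salt is about 30.7% sodium and 3.7% magnesium by mass, so we expect a magnesium-to-sodium ratio near 0.12. Both ions travel in the same droplets, both dissolve readily, and neither evaporates when acids displace chloride. Inlet losses would therefore affect both estimates together. For them to disagree, we need something that adds or removes one ion preferentially.

With the wind changing direction, we will sometimes sample our own exhaust. Diesel particle mass is mostly submicron soot, organics and sulfate, though, with little sodium or magnesium. If we have roughly 10 µg of coarse salt per cubic metre, that gives 3 µg of sodium and 0.37 µg of magnesium. A 10% shift would require about 0.3 µg of extra sodium or 0.04 µg of extra soluble magnesium per cubic metre, in the coarse fractions and averaged over 36 hours. Intermittent exhaust is unlikely to supply that, even if it visibly darkens the fine stages. Without sea salt, we would expect both ions to be close to the blanks.

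We might also wonder whether bubble bursting enriches magnesium through its association with surface organic matter. That matters mainly in the smallest particles, whereas our summed mass is dominated by larger drops with nearly bulk seawater composition. Mineral dust could add magnesium too, but our route makes that a minor source.

So we should expect the two estimates to agree closely, falling along a one-to-one line within roughly 10%, with more scatter in lightly loaded samples. We can use sodium as the main estimate and magnesium as the cross-check. Their agreement will support the chemistry, although it cannot tell us the collection efficiency, which they share.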